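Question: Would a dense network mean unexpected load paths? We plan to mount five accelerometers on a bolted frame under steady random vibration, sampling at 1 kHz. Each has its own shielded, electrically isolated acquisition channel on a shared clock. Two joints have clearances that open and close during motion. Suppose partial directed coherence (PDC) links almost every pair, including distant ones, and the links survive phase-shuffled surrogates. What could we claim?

Best answer: Many people would blame electrical crosstalk, but your shielding and isolation make that unlikely.

I would look instead at behaviour your equations rule out from the start. A fit still has to account for its effects, and does so with whichever knobs it has. For example, a polymer film that slides over its support flattens quickly, and a model that prohibits sliding concludes that the liquid is runnier than it is.

PDC rules out nonlinear transmission, which is just what rattling joints produce. Its knobs are the links between sensors, and it probably uses them to approximate the missing behaviour. A couple of nonlinear couplings can thus generate false, significant links even in well-behaved regions, so you might report load paths that aren't there.

For your frame this is only a suspicion, and results from different groups are mixed. Check by computing partial mutual information on mixed embedding (PMIME), with lags covering all plausible propagation delays. If PDC is much denser and picks different edges, withhold trust from its whole network. Disagreement alone won't prove nonlinearity, because PMIME can fail when transmission is confined to resonant bands. Test both on about 100 simulations of a known frame, with and without clearances, matching your spectra and record length. If neither recovers that frame, report your load paths as unresolved.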